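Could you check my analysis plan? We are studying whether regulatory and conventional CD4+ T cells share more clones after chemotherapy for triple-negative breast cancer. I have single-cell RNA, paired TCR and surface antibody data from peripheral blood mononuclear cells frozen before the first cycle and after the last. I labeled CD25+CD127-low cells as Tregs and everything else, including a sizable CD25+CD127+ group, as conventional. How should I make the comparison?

Keep your two labels and apply them consistently at both visits. The CD25+CD127+ group needs separate handling when it comes from breast tumor tissue, where it can carry an activated Treg program, including FOXP3, CCR8, LAYN and CTLA4, and bring Treg-shared clones into the conventional pool. You sampled peripheral blood, where this group consists mostly of conventional memory or activated cells, so your assignment is appropriate.

Define clones by their paired receptor chains, and convert counts to frequencies within each population, patient and visit. Calculate Morisita–Horn similarity by multiplying each clone's Treg and conventional frequencies, summing those products, doubling the total, and dividing by the sum of all squared frequencies from both populations.

Chemotherapy can reduce cell yields, so repeat the calculation after subsampling both visits to matching cell numbers. Remove doublets, and check whether any sharing rests on a few cells at the gate boundary. Finally, compare the before and after values as pairs, with the patient as the unit of analysis.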